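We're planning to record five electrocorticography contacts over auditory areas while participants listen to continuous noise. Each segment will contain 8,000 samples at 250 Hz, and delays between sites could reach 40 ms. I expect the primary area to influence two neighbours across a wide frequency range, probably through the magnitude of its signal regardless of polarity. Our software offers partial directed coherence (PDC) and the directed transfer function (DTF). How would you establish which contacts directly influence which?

Add partial mutual information on mixed embedding (PMIME), because a response that ignores polarity is nonlinear. You might expect PDC and DTF simply to overlook such links. In a simulated five-channel network, however, two quadratic outputs from one driver make both report many nonexistent connections despite surrogate testing, so even the linear parts become untrustworthy. PMIME stays near the truth there. The linear fit may be recruiting other channels as stand-ins for the nonlinear input, but that explanation is unconfirmed.

First, run PMIME with nearest-neighbour estimates, allowing extra computing time. Raise the usual maximum lag of 5 samples to at least 10 to cover your 40 ms delays. Every score above zero counts as a connection.

Second, test PDC against 100 phase-shuffled surrogates at p < 0.05 and compare the networks. A crowded PDC result quite unlike PMIME's may reflect nonlinearity, although this is not a validated diagnostic.

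Third, check the effect for your design, since different labs get different results. Simulate about 100 runs with five channels, 8,000 samples and your spectra. Include some linear links, and give one driver two quadratic links as strong as you consider plausible. Make an all-linear version too, and count false and missed connections for both methods.

Fourth, keep PDC for linear links if its false connections are rare in both versions. If they aren't, repeat with standardised channels and iterative amplitude-adjusted surrogates. Adopt those changes if false connections become rare while real linear ones survive. Success would support the remedy without revealing the cause.

PMIME has limits of its own. It handles band-limited coupling poorly and can add an indirect link in linear networks. On intracranial seizure recordings, where the truth is unknown, it can look less plausible than PDC or DTF.

For your broadband coupling, use PMIME if PDC cannot be rescued. If both fail the simulation, or the coupling proves both nonlinear and band-limited, report the network as unresolved.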